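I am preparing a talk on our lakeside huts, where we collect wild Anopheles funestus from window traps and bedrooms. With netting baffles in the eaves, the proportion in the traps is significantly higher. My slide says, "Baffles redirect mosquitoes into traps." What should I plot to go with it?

The usual first choice is a chart of proportions, but those can gain about 20 points without any extra mosquitoes trapped. Emptier bedrooms are enough, possibly because baffles restrict entry.

Plot trap, bedroom and total counts per hut-night instead, adding baffled-to-open ratios with confidence intervals. Suggest redirection only if trap counts rise and totals are at least maintained. If only bedroom counts change, retitle the slide "Fewer mosquitoes were found in bedrooms." Results vary between labs, so check your own plot before choosing the headline.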